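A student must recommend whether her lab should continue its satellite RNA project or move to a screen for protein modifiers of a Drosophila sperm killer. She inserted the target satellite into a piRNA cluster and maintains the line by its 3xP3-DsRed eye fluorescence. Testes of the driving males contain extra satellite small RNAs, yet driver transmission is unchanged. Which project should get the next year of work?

**How do such data arise?** Either the extra RNAs do nothing, or the marker's strong promoter leaves them countable but inactive. Such masking rests on thin evidence, but sequencing cannot exclude it.

**What must precede her recommendation?** She should remove the marker with Cre or editing, verify by PCR that the insert remains, and retest beside matched parental and marked chromosomes.

**What would corroborate an effect?** Raising the RNAs from their native locus should also weaken drive. Kipferl loss counts only if replicated sequencing confirms more small RNAs in her assayed genotype's testes.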